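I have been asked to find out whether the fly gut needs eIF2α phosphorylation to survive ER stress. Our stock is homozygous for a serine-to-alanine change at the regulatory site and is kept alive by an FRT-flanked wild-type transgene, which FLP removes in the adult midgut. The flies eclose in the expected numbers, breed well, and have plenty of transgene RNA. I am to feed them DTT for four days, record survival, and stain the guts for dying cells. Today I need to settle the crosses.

The usual design would compare this stock with and without FLP, but that assumes the FLP-negative flies are wild type. All I know is that they have enough activity to develop and breed. Acute stress may demand much more, a large excess of RNA can yield little protein, and the mutant protein is still there to compete. My controls could be partial mutants that merely die later, making the pathway look unimportant.

So the crosses matter most. I need siblings that retain an endogenous wild-type allele.

1. I will generate heterozygous and homozygous transgene carriers, each with and without FLP. The FLP-negative heterozygotes will be my controls, and rescued homozygotes will get their own column in the analysis.

2. I will blot midguts for total eIF2α and divide by the level in flies lacking the transgene to get R. The wild-type share in homozygotes is roughly (R − 1)/R, so anything short of doubled protein puts them below a heterozygote's nominal half. Since that presumes the mutant protein level has not changed, I will also compare DTT-induced phosphorylation and ATF4 target expression.

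3. I will pilot all four genotypes for the whole four days, counting deaths often and staining guts along the way. A one-day pilot could miss delayed damage.

4. I will set the dissection time before the weakest genotype starts to fail. If we really need day four and they cannot reach it, I will pilot less DTT.

5. I will promote the rescued homozygotes to controls only if they match heterozygotes in signaling, gut damage, and survival.

The evidence behind this worry is narrow and comes from mice, and nobody knows how much wild-type protein is enough. Our transgene may be fully adequate, which the pilot will tell me.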